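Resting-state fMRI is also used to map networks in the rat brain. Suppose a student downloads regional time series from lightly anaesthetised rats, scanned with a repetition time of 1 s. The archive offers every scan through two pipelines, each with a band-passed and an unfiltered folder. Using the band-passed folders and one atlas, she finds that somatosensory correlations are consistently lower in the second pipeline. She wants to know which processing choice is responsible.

Ranking the differences between the two methods descriptions assumes that every listed step ran. A folder marked as band-passed can hold unfiltered data, in which case pipeline and filtering are confounded.

Begin with the files. For each rat and pipeline, calculate max |filtered − unfiltered| over all regions and time points. Zero means that the option changed nothing. Then plot power spectra, which here extend to 0.5 Hz, to learn whether identical copies are both filtered or both unfiltered. Look for strong attenuation above the stated upper cutoff. Weak power at the lowest frequencies is poor evidence, since drift removal also produces it.

If the pipelines differ in filtering, pass both unfiltered sets through one filter. Convert correlations with z = arctanh(r), and calculate each rat's somatosensory gap between pipelines before and after matching. The change estimates the mismatch's contribution.

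Limited human evidence suggests a few hundredths in z, so measure the size in rats directly. Any surviving gap calls for varying motion regression, smoothing and other steps individually.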